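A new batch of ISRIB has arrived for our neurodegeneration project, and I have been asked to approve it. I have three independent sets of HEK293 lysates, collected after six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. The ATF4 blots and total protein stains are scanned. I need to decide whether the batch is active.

I should quantify ATF4 and approve the batch if it clearly suppresses induction. I will normalize each band to total protein, confirm that thapsigargin raised the signal, and calculate (thapsigargin − thapsigargin with ISRIB)/(thapsigargin − vehicle) for each set. Values near one mean nearly complete suppression.

Could active drug leave a strong band? That can happen in primary rat cortical neurons at these same doses, where ISRIB partly restores translation while sparing most ATF4, although a PERK inhibitor suppresses it. Reports on neurons are mixed, so whoever takes this batch into them should check both outputs there.

These lysates are from HEK293 cells, however, where ISRIB does block ATF4 induction. They are the very cells I would choose to test a doubtful stock, and the blots can answer the question without translation labeling or cell type staining. If the band falls toward the vehicle level, I will sign off. If it stays strong, I will check the dilution and whether the compound dissolved, then question the batch.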